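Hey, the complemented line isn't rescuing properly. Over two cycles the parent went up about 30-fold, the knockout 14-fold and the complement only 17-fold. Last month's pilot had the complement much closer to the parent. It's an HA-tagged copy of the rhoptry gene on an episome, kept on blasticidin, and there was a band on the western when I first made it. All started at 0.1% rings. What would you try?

I'd suspect that much of the population has lost or silenced the episome since the pilot. Episomes segregate unevenly, and parasites can survive blasticidin with little expression of your gene. You're getting about 5.5-fold per cycle for the parent, 3.7 for the knockout and 4.1 for the complement, which would fit only a fifth or so being rescued.

Start with an anti-HA IFA on mature schizonts with a rhoptry marker, scoring 100 to 200 alongside an early freeze. A western can't tell you what fraction express it.

- If few are positive, go back to the early stock, use fresh blasticidin and assay soon after recovery.
- If most are positive and correctly localised, check whether only the complement was on drug during the assay, as that can hide rescue. Wash it out at setup and include an empty-vector knockout if you have one.
- If the signal is weak or misplaced, try the native promoter or an untagged copy, since rhoptry targeting depends on timing and tags can interfere. The pilot makes this less likely.

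Repeat with tightly synchronised triplicates in the same blood, measuring starting parasitaemia by flow and reading each cycle. A true start of 0.07% instead of 0.1% would account for much of your gap.

If rescue keeps drifting, integrate the copy at a neutral locus or repair the original one.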